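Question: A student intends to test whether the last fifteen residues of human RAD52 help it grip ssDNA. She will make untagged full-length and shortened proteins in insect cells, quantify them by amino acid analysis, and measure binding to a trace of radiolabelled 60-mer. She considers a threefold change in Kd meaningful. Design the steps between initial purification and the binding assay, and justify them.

Model answer: A deletion can change the extinction coefficient, but amino acid analysis avoids that source of concentration error. The weakness lies in assigning one Kd to a protein that may populate more than one quaternary structure. The fitted constant then describes a population, and anything that redistributes the population changes it.

RAD52 preparations can hold open and closed rings, although this is not found in every laboratory. Where both occur, closed rings bind approximately tenfold more weakly, and C-terminal deletions can make them more common. For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), where f is the open fraction. Going from mostly open to all closed could weaken binding up to about eightfold. She could easily pass her threshold and wrongly infer that the tail touches DNA.

She should first establish which forms each sample contains, which SDS-PAGE, intact mass and circular dichroism cannot do. Each protein should go over a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings emerge first, with identities confirmed by electron microscopy class averages. If both forms are present, she should fit two Gaussians and report the open share of the area as a separate phenotype. She should then isolate the forms and titrate like against like, ideally open rings, counting ten subunits per open ring and eleven per closed ring.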